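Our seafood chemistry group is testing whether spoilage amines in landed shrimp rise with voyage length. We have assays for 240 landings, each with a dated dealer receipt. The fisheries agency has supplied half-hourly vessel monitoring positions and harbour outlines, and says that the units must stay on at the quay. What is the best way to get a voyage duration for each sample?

Look for silent harbour stays first. Units go quiet despite the requirement, so cutting at outlines can give fresh shrimp two voyages' worth of hours. Flagging leaves that sample untimed. Compute gap − (d1 + d2)/v from the harbour distances before and after each gap and the cruising speed. When a boat disappears inbound and resurfaces outbound with enough time remaining to unload, split the track. Calibrate each harbour on known voyages and confirm against dealer receipts. Time both ends at the quay, extending from the nearest positions by distance divided by speed.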